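Dear student,

When we compare something with nothing, we measure everything it brings, including what any similar stuff would bring.

People who measure tagged cargo in delivery particles by light output meet this problem. Particles without the tag also give some light, possibly by weakly activating the detection enzyme, so a buffer blank can make absent cargo seem present.

Fly geneticists meet it too. Overproducing an enzyme in clock cells can move activity between day and night, but so can unrelated proteins, possibly through the strain of making them. Parental flies make neither and conceal this. Now consider your proposal.

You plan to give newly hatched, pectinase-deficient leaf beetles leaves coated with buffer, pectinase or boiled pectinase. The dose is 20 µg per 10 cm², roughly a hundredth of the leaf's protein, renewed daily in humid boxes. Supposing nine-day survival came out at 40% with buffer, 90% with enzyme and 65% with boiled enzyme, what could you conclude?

Your buffer group lacks both the activity and the matter carrying it, so its distance from the enzyme group combines their effects. It resembles the empty blank and the parental flies, while boiled enzyme resembles the untagged particles. Awarding all fifty points to catalysis would be too generous, and blaming incomplete boiling would be premature.

In these larvae, even a tiny helping of inactive protein improves survival, probably because most leaf protein is walled off from them. An intermediate group is what you should plan for. Assay the boiled stock, and add serum albumin at the same 20 µg, as the geneticists add an unrelated protein. If the stock is inactive and albumin matches it, assign about twenty-five points to protein and twenty-five to catalysis. If boiled enzyme beats albumin, look for residual activity or contaminants.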